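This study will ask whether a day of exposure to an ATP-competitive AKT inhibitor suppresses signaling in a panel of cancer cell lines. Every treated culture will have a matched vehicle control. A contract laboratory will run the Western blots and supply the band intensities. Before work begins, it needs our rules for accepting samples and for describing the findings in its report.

Each line will first undergo about three independent pilots at the intended dose and duration, with parallel viability measurements. The laboratory will probe total AKT, pAKT, pS6, pGSK3β and actin, divide each target by actin, and divide that value by its vehicle counterpart.

Limits and the expected direction of pAKT will be set line by line. Sustained treatment lowers total AKT signal in some lines and leaves it intact in others, so a blanket requirement for constancy can exclude successful treatments. Although pAKT usually increases, it sometimes decreases, and these drugs block the phosphorylated enzyme too.

Where the bands support it, the report may say, "Total AKT signal decreased relative to actin." Writing "AKT protein was lost" goes too far without agreement from a second antibody directed away from the phosphorylation sites. "AKT phosphorylation increased" cannot rest solely on pAKT/total AKT, which climbs whenever its denominator shrinks.

As its initial rule, the laboratory will accept samples with even actin and reduced pS6, corroborated by pGSK3β, treating a drop in total AKT as permissible but unnecessary.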